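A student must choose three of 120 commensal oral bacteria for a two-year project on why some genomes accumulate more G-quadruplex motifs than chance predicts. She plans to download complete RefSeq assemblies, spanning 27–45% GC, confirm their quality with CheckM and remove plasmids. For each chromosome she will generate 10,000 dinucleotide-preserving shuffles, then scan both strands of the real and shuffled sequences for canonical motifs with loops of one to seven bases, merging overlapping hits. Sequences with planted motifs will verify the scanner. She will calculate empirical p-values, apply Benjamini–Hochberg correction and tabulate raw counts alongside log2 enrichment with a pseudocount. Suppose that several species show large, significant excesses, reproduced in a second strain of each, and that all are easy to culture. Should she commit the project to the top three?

An excess over chance depends on what the shuffled chromosomes leave out, so I want to examine that before trusting the ranking. The mechanics look sound. Complete assemblies limit artefacts, planted motifs test the scanner, and overlaps are merged identically throughout. Ten thousand shuffles give adequate resolution for 120 tests. A pseudocount can distort enrichment when expected counts approach zero, but her raw counts will expose that.

The harder problem is that shuffling a whole chromosome spreads its composition evenly. Real bacterial chromosomes usually carry more G than C on the leading strand, and this skew is often strong in low-GC groups found in the mouth. The deposited sequence is thus G-rich for about half its length and C-rich for the remainder. Shuffling averages the halves together.

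Would scanning both strands compensate? I don't think so, because a canonical motif needs at least twelve guanines, making its probability rise very steeply with local G frequency. As a rough calculation, raising G by 20% on one strand multiplies motifs ninefold, while lowering it equally on the other can at most remove that strand's share. The average is roughly fourfold higher, and preserving overall dinucleotide counts recovers only part of that. Relatively GC-rich ribosomal operons, islands and coding patterns can add further excess.

These effects vary between species, so they could determine the top three. A second strain would share them, and small p-values would only confirm that real chromosomes differ from homogenised ones. She could spend two years explaining ordinary strand bias.

I would not commit yet. I am confident that the baseline risks inflating enrichment, though unsure how much the ranking will move. My one change is to rerank all 120 against shuffles that retain local, strand-specific composition, using synonymous codon shuffling within genes and dinucleotide shuffling within short windows elsewhere. She should then choose three only from species whose excess remains large and rests on substantial counts.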